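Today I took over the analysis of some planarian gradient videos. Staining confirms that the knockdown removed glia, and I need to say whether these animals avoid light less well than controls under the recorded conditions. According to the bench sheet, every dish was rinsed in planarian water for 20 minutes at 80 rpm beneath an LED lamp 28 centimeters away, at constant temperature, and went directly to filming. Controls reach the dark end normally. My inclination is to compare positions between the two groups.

That rinse gave every worm 20 minutes of shaking under direct light just before its run. My usual worry with glial depletion is that rested animals can look almost normal, with delays or failures appearing only after prolonged stimulation. These animals were not rested, and there was no pause for recovery. The controls also coped with the handling. I can therefore use the ordinary group comparison on the videos I have.

I will read off each worm's position every minute through the fifth, giving darker locations higher scores. Animals that never reach the dark end stay in the dataset. Then I will estimate knockdown minus control, allowing for batches and for repeated readings from each animal. A negative difference will mean poorer light avoidance, and the time course will help me tell late arrival from failure.

My report will describe the rinse and give the difference under those conditions. I will make no claim about how the worms behave at rest, which these recordings cannot show and I was not asked to determine.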